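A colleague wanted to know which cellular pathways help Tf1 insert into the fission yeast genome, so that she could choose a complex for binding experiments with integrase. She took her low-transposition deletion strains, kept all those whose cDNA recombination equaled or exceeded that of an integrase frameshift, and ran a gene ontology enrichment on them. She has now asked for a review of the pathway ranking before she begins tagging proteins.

Integrase contributes to cDNA recombination simply by being present, even when it cannot carry out integration. A strain blocked only at insertion should therefore retain around two-thirds of wild-type recombination, while a frameshift retains somewhat less than half. Her filter admits strains about a third below expectation. If these share functions in expression or nuclear transport, the enrichment could send her after a complex that acts earlier.

She should rebuild the gene set before tagging anything. First, she needs several active-site substitutions that eliminate integration without lowering integrase levels. Next, she should measure recombinants per viable cell in liquid cultures of these controls, wild type and her deletions, all with one reporter. The catalytic mutants' mean becomes the reference, with a cutoff slightly lower according to their variability. Her own measurement matters because the expected value comes from few alleles.

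After removing strains below that cutoff, and those with half the normal Gag or integrase or less, she can repeat the enrichment. Complexes that remain deserve binding experiments, although their direct involvement in integration is still unproven.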